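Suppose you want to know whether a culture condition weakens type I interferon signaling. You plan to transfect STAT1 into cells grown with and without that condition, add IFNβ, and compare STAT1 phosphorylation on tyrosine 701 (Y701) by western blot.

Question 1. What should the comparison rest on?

Use endogenous phospho-Y701 and total STAT1 in untransfected cells wherever possible.

Question 2. How could the plasmid mislead you?

Overexpressed STAT1 can be phosphorylated without added interferon, even without the receptor subunit IFNAR1, which can hide a defect. This is known only from unquantified blots in one mouse fibroblast setting, and constructs report properly in some other cells.

Question 3. When is the plasmid acceptable?

Test it in signaling-competent cells with and without an hour of IFNβ. Accept it only if resting phosphorylation is low and induction is clear.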